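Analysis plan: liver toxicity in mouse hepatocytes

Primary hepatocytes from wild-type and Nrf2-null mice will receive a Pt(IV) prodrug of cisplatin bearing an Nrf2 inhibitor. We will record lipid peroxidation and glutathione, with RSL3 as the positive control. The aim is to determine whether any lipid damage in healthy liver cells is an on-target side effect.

An absent knockout response will not establish on-target toxicity, even with elevated baselines and assay headroom, because Nrf2 loss may slow the prodrug's reductive activation. Free cisplatin will be included to bypass that step. In each genotype, we will measure uptake (total platinum) and release (intact prodrug and free inhibitor by LC-MS) over time. Attribution to Nrf2 requires both to be comparable. Lower release at similar uptake will indicate impaired activation. Glutathione will not decide this, since protein cysteines can reduce Pt(IV). Published findings vary, so we will verify activation in these hepatocytes.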